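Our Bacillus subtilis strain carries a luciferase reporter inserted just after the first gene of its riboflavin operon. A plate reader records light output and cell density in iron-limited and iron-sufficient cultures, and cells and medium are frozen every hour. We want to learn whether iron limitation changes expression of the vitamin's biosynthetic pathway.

Ordinarily, light is read as pathway expression, but it reports on one position. For any gene, RNA abundance m follows dm/dt = s − km, where s is transcription reaching that gene and k is its loss rate. At steady state m = s/k, so its fold change equals the fold change in s divided by that in k.

Internal promoters, termination and decay make both terms gene-specific. Constant light therefore permits falling or rising transcripts elsewhere, though the algebra cannot say how often. Hence, quantify every gene's RNA in the hourly samples alongside riboflavin per cell, and generalize only where they agree.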